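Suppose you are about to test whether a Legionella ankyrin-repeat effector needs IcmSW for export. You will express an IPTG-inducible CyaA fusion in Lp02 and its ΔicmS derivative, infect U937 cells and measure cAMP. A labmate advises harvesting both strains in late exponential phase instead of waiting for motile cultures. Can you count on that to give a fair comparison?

Yes. At that stage Dot/Icm already works, and ΔicmS cells export independent effectors normally but dependent ones very poorly.

1. Add IPTG in early exponential phase and allow 2.5 hours, so the fusion accumulates in time.
2. Harvest both strains in late exponential phase. In stationary phase, the coupling protein DotL declines only in the mutant, so even matched cultures can suggest false dependence.
3. Run CyaA-RalF alongside, because it needs no adaptors.
4. If RalF export and fusion levels match between strains, classify your effector. If RalF lags, check DotL, viability and the strain first.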